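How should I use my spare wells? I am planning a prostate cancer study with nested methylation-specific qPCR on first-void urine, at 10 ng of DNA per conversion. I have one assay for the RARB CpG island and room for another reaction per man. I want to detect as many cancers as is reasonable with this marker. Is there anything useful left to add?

Yes, add a RARB assay on a different region and the opposite strand, with outer primers under 200 bp apart. In low-input urine, two such assays often pick up different patients, so even a good assay leaves detectable cancers behind. Accepting either typically buys a few to about 25 percentage points of sensitivity over the better one, usually for a smaller loss of specificity. Allow for more positives among biopsy-negative men, run both assays on everyone, and count RARB as one positive marker whenever either amplifies.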